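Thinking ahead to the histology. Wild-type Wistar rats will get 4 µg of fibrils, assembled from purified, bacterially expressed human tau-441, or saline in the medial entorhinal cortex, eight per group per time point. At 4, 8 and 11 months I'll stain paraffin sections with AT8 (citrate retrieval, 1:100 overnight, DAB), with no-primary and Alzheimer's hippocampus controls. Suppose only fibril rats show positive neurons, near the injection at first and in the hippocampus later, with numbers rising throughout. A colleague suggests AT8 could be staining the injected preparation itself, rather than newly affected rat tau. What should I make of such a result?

AT8 recognises tau phosphorylated at Ser202 and Thr205, an epitope that rat and human tau share. Species therefore doesn't exclude the inoculum, but its source does: tau expressed in ordinary bacteria lacks these phosphates, so the fibrils as injected are AT8-negative.

For my colleague's explanation to work, the fibrils would have to be phosphorylated after uptake, survive for months and account for the growing number of stained neurons. Some could be modified early on near the needle track. However, 4 µg is a single, finite dose that is progressively degraded and diluted, and my first sample is at four months. Residual material should fade with time. It is a very poor explanation for neuronal staining that keeps increasing through eleven months and appears later in the hippocampus, which receives direct entorhinal projections. That pattern calls for a continuing supply of tau, and only the rat is making any.

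The negative saline animals rule out surgery and ageing as sufficient causes, while the no-primary and Alzheimer's sections check detection background and staining performance. AT8 reports phosphorylation, so I'll describe the cells as phospho-tau-positive neurons without assuming they contain mature tangles.

I should read this result as fibril-induced, progressive pathology in the rats' own tau, beginning near the entorhinal injection and later involving the hippocampus, consistent with seeding and spread along connected pathways.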